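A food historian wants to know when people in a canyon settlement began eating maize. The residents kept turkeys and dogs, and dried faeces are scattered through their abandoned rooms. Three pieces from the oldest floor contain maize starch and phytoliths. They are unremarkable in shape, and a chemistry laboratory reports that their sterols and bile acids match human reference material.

**What would most people try first?**

They would accept the chemical match and date the three pieces as human meals.

**Why does that fall short?**

Faeces with human-type lipids can be rich in dog DNA, although how often is unknown. The maize eater might have been a dog.

**What should the historian do?**

She should have all three interiors shotgun sequenced, compare dog and human reads against blanks and floor sediment, and verify ancient DNA damage. She can count a piece as human when DNA and lipids agree, and should exclude dog-dominated pieces as possibly canine.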